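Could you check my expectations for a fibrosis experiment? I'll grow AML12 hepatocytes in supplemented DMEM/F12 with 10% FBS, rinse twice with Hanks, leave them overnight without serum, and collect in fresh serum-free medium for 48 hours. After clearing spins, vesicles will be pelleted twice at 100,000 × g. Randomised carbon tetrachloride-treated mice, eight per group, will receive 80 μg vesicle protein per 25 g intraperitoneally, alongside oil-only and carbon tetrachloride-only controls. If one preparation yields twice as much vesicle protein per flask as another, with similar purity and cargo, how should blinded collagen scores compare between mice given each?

Let's start with what reaches a mouse. We dose 80 μg of vesicle protein per 25 g, so a preparation with twice the yield simply needs half as many flasks per dose. With similar purity and cargo, both groups receive about the same amount of the same material.

Now let's imagine that the groups end up differing, although the oil-only livers are healthy and the carbon tetrachloride-only livers are properly fibrotic. Those controls tell us the model worked, but they can't see what happened in the flasks, so we work back to the collection.

Our cells spend a night and then another 48 hours without serum, which could stress them and alter vesicle release. If only the release rate changes, dosing by protein cancels it. To affect collagen, stress would have to change what each microgram contains, for instance by adding debris from dying cells or changing the cargo. If the entire doubling were inert material, we would be giving half the active dose, which could matter. But that would be a large difference in purity, and we have been given similar purity and cargo. The same reasoning dismisses unequal carry-over of serum protein, which the rinses, overnight washout and second pelleting already reduce. Recording viability at harvest and particles per microgram would document the match.

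So we should expect similar blinded collagen scores in the two vesicle groups, within ordinary variation between mice. If the vesicles are antifibrotic, both groups should fall below the carbon tetrachloride-only group by about the same amount, and if they are inactive, both should resemble it. The higher yield buys us twice as many doses per flask, with no expected gain in effect per dose.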